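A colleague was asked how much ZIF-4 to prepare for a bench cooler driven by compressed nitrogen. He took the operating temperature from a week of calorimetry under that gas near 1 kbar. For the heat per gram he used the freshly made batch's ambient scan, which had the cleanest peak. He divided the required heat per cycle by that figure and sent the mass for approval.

This bed could be undersized roughly tenfold. Nitrogen penetrates ZIF-4 and, despite staying below reported damage thresholds, can alter it lastingly within hours. The transition moves tens of kelvin, and much of the powder stops working, partly through conversion to a dense polymorph.

Before approving, characterize the used powder as a new material. Locate its ambient transition with a wide scan, and quantify dense and nonswitching fractions by diffraction on both sides. Size the bed from exposed powder's heat per total gram at operating pressure, and recheck after prolonged cycling.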